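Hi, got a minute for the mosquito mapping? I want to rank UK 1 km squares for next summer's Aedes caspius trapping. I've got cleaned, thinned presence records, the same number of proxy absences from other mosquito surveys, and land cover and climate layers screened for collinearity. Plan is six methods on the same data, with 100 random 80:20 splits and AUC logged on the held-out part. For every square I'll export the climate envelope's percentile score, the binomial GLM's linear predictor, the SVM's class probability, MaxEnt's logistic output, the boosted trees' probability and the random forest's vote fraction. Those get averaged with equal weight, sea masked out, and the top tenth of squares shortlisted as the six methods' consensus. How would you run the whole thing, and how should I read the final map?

Following each output into the average, I find five bounded between zero and one, assuming the envelope percentile is a fraction. The GLM's linear predictor, though, is in unbounded log-odds. Probabilities of 0.01 and 0.99 become about −4.6 and +4.6, and unusual squares can go much further.

Influence on an average depends on spread. The GLM's could easily be roughly five to ten times that of each other method, rivalling or exceeding all five together. Among promising squares, the others flatten near their ceilings while it keeps climbing. Your shortlist would largely follow the GLM, including its extrapolations. The individual AUCs won't warn you, because converting log-odds to probabilities leaves each model's ranking unchanged.

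I also wonder whether a weak method, perhaps the envelope, could spoil the consensus. On a common scale, one vote in six should mostly shuffle borderline squares, so that is a much smaller concern.

I would fit as planned, but export the GLM's response probability and confirm that the envelope runs from zero to one, since a 0–100 score would dominate instead. Because you want a ranking, I would then mask the sea, retaining coastal squares with saltmarsh, convert each method's mean prediction to percentile ranks, average those and take the top tenth. Check the ensemble's own held-out AUC and map disagreement between methods.

Read that corrected map as relative trapping priority compared with other surveyed mosquito sites, without treating scores as occupancy probabilities. As currently specified, it would be mostly a GLM map labelled as a consensus.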